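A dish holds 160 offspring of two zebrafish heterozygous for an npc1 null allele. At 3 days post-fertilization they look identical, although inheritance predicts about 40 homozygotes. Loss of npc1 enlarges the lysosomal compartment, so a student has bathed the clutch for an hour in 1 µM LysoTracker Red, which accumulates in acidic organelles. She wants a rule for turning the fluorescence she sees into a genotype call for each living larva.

Begin with the odds. If a rule accepts a fraction r of mutants and a fraction f of their siblings, which are three times as numerous, then:

Purity = r / (r + 3f).

Even with every mutant accepted, admitting a third of the siblings makes purity one half. A useful rule must push f close to zero.

Next, consider where the signal comes from:

Brightness at time t = initial brightness × fraction remaining at t.

All genotypes take up dye, so the first factor favors mutants only slightly. Immediate sorting depends on that factor alone and lets siblings through. The second factor differs greatly. In clean water, siblings' olfactory placodes fade, whereas those of mutants stay bright for hours, presumably because of the enlarged compartment.

The rule must therefore include time for fading. Rinse three times, hold the larvae in dye-free egg water for two hours in darkness at 28.5°C, and select those with bright placodes in front of the eyes.

The fading rates are not well documented, so confirm the interval by genotyping some bright and dim larvae.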